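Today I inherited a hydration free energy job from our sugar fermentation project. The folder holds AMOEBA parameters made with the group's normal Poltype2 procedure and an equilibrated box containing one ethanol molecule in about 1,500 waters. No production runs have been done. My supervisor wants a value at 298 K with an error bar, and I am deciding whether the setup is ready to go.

The solute is ethanol, with just one hydroxyl on a very small molecule. That settles the only parameter question I had, which was whether to retain the usual 0.6–0.7 factor on the hydroxyl oxygen quadrupole.

I would undo that factor if the box held dilute glucose or one of its 1→4-linked oligomers. There the weakened hydrogen bonds add up over many sites, and glucose comes out around 4–6 kcal/mol less negative than its commonly cited, if shaky, reference. But the factor was chosen to get small alcohols right, and ethanol is one of them. Removing it would throw away a calibration in the place where it belongs.

So the parameters stay as they are. I'll switch off electrostatics in vacuum, then electrostatics and van der Waals interactions in water, and subtract both water terms from the vacuum term. Three independent runs will give me the error bar, and I'll compare their mean with ethanol's experimental value. The jobs can go in this afternoon.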